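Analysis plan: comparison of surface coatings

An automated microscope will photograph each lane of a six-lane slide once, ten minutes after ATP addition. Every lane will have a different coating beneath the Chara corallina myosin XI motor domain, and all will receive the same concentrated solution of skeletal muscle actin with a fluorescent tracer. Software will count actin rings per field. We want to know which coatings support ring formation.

Ring counts will be interpreted alongside actin surface density, calculated as labelled count ÷ (area × labelled fraction). In ordinary gliding chambers, excess actin favours streams and makes this motor's rings rarer and roughly two to three times later. A single early photograph could therefore make a good coating look useless.

We will replace the concentrated solution with 2.4 µM actin, aim for about 15 filaments/µm² in every lane, and add a short movie at ten minutes. Lanes with persistent streams will be repeated at lower density before their coating is rejected.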